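An effect that appears when a treatment is applied may owe nothing to the treatment's special ingredient. Feed concentrated acid and base into a shallow well to switch a surfactant on and off, and vortices form. They look surfactant-driven, yet persist when a surfactant precursor is omitted, possibly through buoyancy. Only the clustering of floating droplets needs the surfactant, so each observation must be attributed separately.

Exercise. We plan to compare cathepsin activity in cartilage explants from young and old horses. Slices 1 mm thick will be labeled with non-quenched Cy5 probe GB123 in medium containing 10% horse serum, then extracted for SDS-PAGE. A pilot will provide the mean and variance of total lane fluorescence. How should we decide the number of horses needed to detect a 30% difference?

Solution. First ask whether the total combines specific and incidental effects, since replication cannot separate them. Cathepsin labeling, like clustering, requires a particular chemistry. Other labeling, like the vortices, might continue without it. That would dilute a real 30% difference and give the wrong variance for planning.

In serum-grown cells, GB123 and its nonreactive amide analog GB125 both label albumin strongly near 66 kDa, whereas quenched GB119 does so weakly. The signal survives SDS-PAGE by an unknown mechanism. In horse explants this is a suspicion to check.

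Divide each pilot animal's slices among GB123, GB125, and GB123 after inhibitor, starting with 1 µM probe and an hour of 50 µM JPM-OEt. Albumin should persist in all three. Calculate the sample size from between-horse variation in bands that are inhibitor-sensitive and absent with GB125.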